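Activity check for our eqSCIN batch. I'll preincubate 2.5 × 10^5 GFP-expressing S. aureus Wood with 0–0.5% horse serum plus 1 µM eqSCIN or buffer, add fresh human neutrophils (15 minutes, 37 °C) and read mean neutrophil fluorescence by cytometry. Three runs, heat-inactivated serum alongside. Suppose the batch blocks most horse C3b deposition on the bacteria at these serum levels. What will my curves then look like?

Neutrophil fluorescence reports bound or ingested bacteria, so an active batch could appear inactive if that association did not depend on horse C3 fragments.

One route would be failure of human receptors to recognise horse complement. Recognition would have to be very poor to erase the comparison, which is unlikely because C3b and iC3b are well conserved and mammalian sera commonly opsonise across species. A modest loss would affect both arms, while complete failure would show up as matching curves for active and heated serum.

The other route is uptake through horse antistaphylococcal antibodies, which eqSCIN would leave intact. This would have to approach the uptake with complement present to hide inhibition. With at most 0.5% serum and only 15 minutes, it is more likely to provide a modest floor, which the heat-inactivated series measures.

The buffer curve should therefore rise with serum concentration, possibly beginning to plateau. The eqSCIN curve should start at the same serum-free baseline but rise much less, lying near or somewhat above the heat-inactivated curve. Separation should be clearest in the middle to upper part of the range, although the percentage fall in fluorescence need not equal the fall in C3b.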